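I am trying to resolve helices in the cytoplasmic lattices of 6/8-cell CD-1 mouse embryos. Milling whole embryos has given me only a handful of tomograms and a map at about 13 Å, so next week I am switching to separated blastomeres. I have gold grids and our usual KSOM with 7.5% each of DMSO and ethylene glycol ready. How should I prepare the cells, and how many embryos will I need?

Remake the final medium with **2.33% each of DMSO and ethylene glycol**. Single blastomeres vitrify reliably in this, although not in 1.75%. Your usual mixture would give clean ice while sacrificing contrast needed for alignment.

Remove zonae in acidic Tyrode's (about 10 seconds) and wash five times in KSOM. Digest in PBS with 0.5% trypsin and 1 mM EDTA (37°C, at most 2 minutes). Pass through five quick washes of PBS with 4% BSA and 0.5 mM EDTA, dissociating there with a 50 µm pipette.

Allow 3 minutes in KSOM with 1.75% of each agent and 3 minutes with 2.33%. Space the cells out in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids. Blot for about 6 seconds (25°C, 95% humidity) and plunge into ethane within ten minutes of starting dissociation. Try neighbouring doses on your freezer and retain the lowest reliable one.

For embryo numbers, fit 1/d² against ln N (d is resolution, N is particle count), extrapolate to your target and divide by particles per embryo.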